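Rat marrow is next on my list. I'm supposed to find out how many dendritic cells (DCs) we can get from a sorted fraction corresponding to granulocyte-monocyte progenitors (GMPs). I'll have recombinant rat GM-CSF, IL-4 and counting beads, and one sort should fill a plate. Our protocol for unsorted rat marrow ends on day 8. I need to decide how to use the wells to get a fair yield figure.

Day 8 might undersell these cells. With C57BL/6 mouse progenitors in GM-CSF-conditioned medium, monocyte-dendritic cell progenitors give peak DC numbers within a week, but GMPs take over two and are best given about three. I can't assume that carries over to rats or to this cytokine mixture. I'll split a single GMP sort into replicate wells, harvest half on day 8 and keep feeding the rest until day 21. The beads will give me absolute live DC counts. Should day 21 come out clearly ahead, I'll retire day 8 for this fraction.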